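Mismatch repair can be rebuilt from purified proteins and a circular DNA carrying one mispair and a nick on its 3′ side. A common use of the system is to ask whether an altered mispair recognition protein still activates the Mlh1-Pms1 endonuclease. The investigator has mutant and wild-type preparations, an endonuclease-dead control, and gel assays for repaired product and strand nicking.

The usual approach uses one buffer that suits wild type, but an ordinary 100 mM KCl can completely hide an activation defect, even when repair requires the endonuclease. Instead, run both proteins at 100 and 140 mM total KCl, counting storage buffers and matching the repair and nicking assays. At each concentration, calculate (mutant − background)/(wild type − background) from at least three experiments. A ratio that falls as salt rises reveals a salt-sensitive defect. Evidence for 140 mM is limited, so if wild type weakens there, use the highest concentration that preserves its activity.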